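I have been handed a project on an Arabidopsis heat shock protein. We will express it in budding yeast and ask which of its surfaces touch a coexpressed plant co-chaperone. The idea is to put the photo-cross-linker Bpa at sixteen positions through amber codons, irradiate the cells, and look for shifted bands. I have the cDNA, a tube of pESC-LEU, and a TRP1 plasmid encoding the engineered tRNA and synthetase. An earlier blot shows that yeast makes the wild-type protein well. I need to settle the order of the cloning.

A shifted band can come only from molecules that actually contain Bpa, so anything that lowers incorporation can hide a contact. That makes the vector my first concern. The LEU2 fragment in pESC-LEU brings along a leucine tRNA gene, tRNA3-Leu, which is reported to reduce Bpa incorporation greatly. If I simply clone into the stock vector, all sixteen mutants inherit that gene. If I repair it first, I do the job once.

1. I will find the gene in the sequence, since the map may omit it. It starts 463 nucleotides before the LEU2 start codon.
2. After checking that HpaI and SfoI cut nowhere else, I will remove the segment between their sites in the gene, purify the backbone, and religate the blunt ends. My fallback is an inverse PCR deletion that spares the LEU2 promoter.
3. I will sequence the junction and confirm growth without leucine.
4. I will replace the galactose promoters with the cDNA, using a yeast promoter because this is a plant gene. It gets a C-terminal triple FLAG tag and a non-amber stop.
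5. I will introduce one amber codon per construct and keep the parent as a control.

Before making all sixteen, I will blot a few grown with and without 0.5 mM Bpa. Substantial full-length protein without Bpa would mean background readthrough. I also need a known contact position that gives a shift only with both Bpa and 365 nm light, starting at about 54 kJ per square meter over 15 minutes on ice. Until that works, I cannot interpret blank lanes. Even then, Bpa reaches only about 3 angstroms.

The evidence for interference is qualitative and limited to this vector, and the mechanism is unknown. I can measure the effect here by comparing one amber construct on the stock and repaired backbones.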